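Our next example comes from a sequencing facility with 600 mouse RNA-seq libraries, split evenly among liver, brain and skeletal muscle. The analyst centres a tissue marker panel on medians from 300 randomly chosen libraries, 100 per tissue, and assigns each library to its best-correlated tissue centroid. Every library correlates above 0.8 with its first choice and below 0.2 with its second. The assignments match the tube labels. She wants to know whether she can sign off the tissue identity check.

Think about when a randomly drawn reference causes trouble. Each draw gives slightly different medians, and those nudge the correlations. If a sample is almost tied between two centroids, a nudge can change the winner. Breast cancer subtypes overlap in just this way, so around one PAM50 call in twenty can differ between runs. There you would classify once, average the within-subtype means with equal weights, and classify again against that new centre.

Now look at her margins. The winner is always above 0.8 and the runner-up always below 0.2, leaving a gap of more than 0.6 for every library. Nothing is close to a boundary. The small shifts from drawing another 300 libraries in the same proportions will not turn a liver into a brain, and a second round of centring would return the same answers.

So she should keep her median reference and accept the calls. She saves the reference values with the script, records that every library matches its stated tissue, and signs off the check.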